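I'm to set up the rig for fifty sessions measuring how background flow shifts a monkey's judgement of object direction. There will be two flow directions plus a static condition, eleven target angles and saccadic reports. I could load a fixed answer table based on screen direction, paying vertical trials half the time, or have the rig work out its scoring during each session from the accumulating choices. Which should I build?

The table would be easier to audit. But either option is also a teacher, and it will be giving lessons on the very behaviour I want to measure. If a bias reliably loses reward, long practice will favour whatever habit cancels it.

Does the fifty-fifty payment get me out of that? Take flow that adds four degrees rightward to appearances. A target two degrees left looks rightward, and the monkey says so and gets nothing. A target two degrees right is easy. Neither is touched by what I do at vertical, so a leftward lean under that flow earns more. Within a few dozen sessions I'd be reporting too small an illusion.

So I'll build the second, with the boundary at the direction that cancels the estimated perceptual shift, four degrees left in my example. It mustn't just follow each curve's midpoint, which would also reward a plain side preference. I need unbiased static performance first, then a joint fit with the static shift fixed at zero, a separate shift for each flow, and one shared decision bias that stays out of the scoring.

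Flat priors would let the boundary lurch for hundreds of trials, so I'll start from other monkeys' values. Once every condition has appeared, the rig will update after each trial, paying "right" above the direction that cancels that flow's posterior mean shift and "left" below it.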